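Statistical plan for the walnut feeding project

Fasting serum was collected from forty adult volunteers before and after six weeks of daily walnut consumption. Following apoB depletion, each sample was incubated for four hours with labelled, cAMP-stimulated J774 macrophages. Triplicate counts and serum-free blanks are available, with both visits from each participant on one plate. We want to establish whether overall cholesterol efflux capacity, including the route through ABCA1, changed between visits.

A rushed report would overcredit ABCA1 if these sera came from mice, in which that route may provide only about a tenth of stimulated efflux. Our donors are human, however, and ABCA1 contributes substantially with human serum. The conventional analysis therefore suits the question.

We will divide medium counts by combined medium and cell counts, multiply by 100, subtract the blank, and average the triplicates. The mean within-person change and its confidence interval will be reported as a change in total efflux capacity.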